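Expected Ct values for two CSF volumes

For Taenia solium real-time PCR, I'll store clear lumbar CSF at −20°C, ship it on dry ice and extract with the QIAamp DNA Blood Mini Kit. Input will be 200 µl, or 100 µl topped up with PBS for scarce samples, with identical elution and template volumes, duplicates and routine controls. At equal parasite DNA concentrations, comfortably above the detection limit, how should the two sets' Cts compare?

I'll start with how many copies reach the reaction. At the same concentration, 100 µl of CSF contains half as much parasite DNA as 200 µl. Adding PBS restores the volume, so the lysis and binding conditions match, but it adds no target. With identical elution and template volumes, each reaction receives half as many copies. That costs one cycle at perfect efficiency, or about 1.1 cycles at 90% efficiency.

I wonder whether fractional recovery could differ, since clear CSF contains little DNA and small amounts can be lost on tubes and silica. To add another whole cycle, though, recovery from the diluted samples would have to fall to half that from the undiluted ones. That seems unlikely for a twofold change in input comfortably above the detection limit, particularly as PBS is the normal way to make up volume with this kit. Losses from freezing or poor binding of short fragments should affect both sets in similar proportion.

Could halving the CSF relieve inhibition and hide the difference? The full-volume extracts would have to suffer about a cycle of extra delay. Clear lumbar CSF has little haem or protein, and the column washes remove most of what is there, so I wouldn't expect that. Any ethanol carryover depends on the column handling, which is the same for both.

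I therefore expect the 100 µl samples to run about one Ct later than the 200 µl samples, for example 29 instead of 28, with both reliably positive. Individual pairs will scatter by roughly a few tenths of a cycle. To compare parasite DNA concentrations, I would subtract about one cycle from the 100 µl results, or double their estimated copies to put them on the 200 µl basis.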